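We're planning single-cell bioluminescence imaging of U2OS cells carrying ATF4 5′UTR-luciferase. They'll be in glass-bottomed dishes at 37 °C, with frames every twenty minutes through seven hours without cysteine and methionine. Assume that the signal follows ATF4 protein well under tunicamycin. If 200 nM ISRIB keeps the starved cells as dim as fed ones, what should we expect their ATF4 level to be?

Best answer. You would be extending a relationship between a marker and its target into conditions where it hasn't been tested. A marker reproduces only part of the target's regulation, and a different stimulus may hardly lift it above background. A partial response and no response can then look alike.

In your movies, the marker is an enzyme that starving cells must synthesise, and it doesn't reflect ATF4's own transcription or decay. Dim cells might thus be scored as fully inhibited while still holding extra ATF4.

I'd suspect a level between fed and starved. That is what happens in HEK293T cells, where ISRIB blocks both readouts under tunicamycin but, under this starvation, blocks the reporter fully and the protein only partly. The reason is uncertain, and the evidence doesn't extend to U2OS cells.

To find out, image fed, starved and tunicamycin-treated dishes, each with and without ISRIB, and lyse them for an ATF4 blot immediately after the last frame. Check that starvation alone raises the light well beyond the variation between dishes. Then work out what share of the induction ISRIB removes in each assay, report the two separately, and quote the ATF4 level from the blot.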